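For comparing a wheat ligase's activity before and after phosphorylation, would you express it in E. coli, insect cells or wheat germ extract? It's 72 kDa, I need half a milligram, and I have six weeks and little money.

I'd use E. coli. It is cheap, 72 kDa is manageable, and it gives you the best chance of an unphosphorylated baseline. Insect cells and wheat germ extract both contain many kinases that could modify your "before" sample.

1. In weeks one and two, clone a cleavable His-MBP fusion, omitting any transit peptide. Test it in Rosetta 2(DE3) with 0.2 mM IPTG overnight at 16 to 18 °C. If it is a RING ubiquitin ligase, add 50 to 100 µM zinc to the medium and avoid EDTA.

2. In week three, purify from 2 to 4 liters by nickel affinity and gel filtration. Check activity, since MBP can keep misfolded protein soluble. Even E. coli may add Ser/Thr phosphate, which could mask your kinase's effect. Unless intact mass shows the ligase is unmodified, treat most of it with lambda phosphatase and 1 mM MnCl₂ for two hours at 30 °C, then repurify for step 3. Compare its activity with a portion handled without phosphatase.

3. In week four, phosphorylate half using about 1:50 kinase to ligase, 1 mM ATP and 10 mM MgCl₂ for one to two hours at 25 °C. Mock-treat the rest, check both by Phos-tag or intact mass, and desalt so leftover ATP doesn't skew your assay.

That leaves two weeks for measurements or a rescue. If nothing is soluble by the end of week two, try a small wheat germ reaction, treat the product with lambda phosphatase and scale down the assay, as half a milligram would be expensive. Insect cells make sense on this schedule only if a neighboring lab already has them running.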